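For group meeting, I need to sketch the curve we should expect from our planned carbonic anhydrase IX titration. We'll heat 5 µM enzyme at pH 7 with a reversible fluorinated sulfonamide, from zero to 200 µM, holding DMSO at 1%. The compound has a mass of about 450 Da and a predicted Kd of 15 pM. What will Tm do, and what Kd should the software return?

Someone will ask about DMSO destabilising the protein, but it is constant and can't shape the curve. I'm less sure of the assumption behind the textbook sketch, that even an extremely tight complex re-equilibrates at each new temperature. If a measurement outruns the process it probes, equilibrium theory no longer guarantees the shape.

I should draw two curves, then. In one, Tm goes on rising past saturation, as theory says. In the other, it leaps near 5 µM and runs flat. I couldn't derive that second shape, but picomolar sulfonamides can give it with this enzyme, and slow dissociation is only the suspected reason. The software would reconcile large amounts of free ligand with an unchanged Tm by weakening the affinity. If the stoichiometric estimate were 15 pM, fitting the plateau from 10 to 200 µM would give roughly 150–300 pM, and we'd think the design had fallen short.

To tell the shapes apart, I want a careful active enzyme concentration and plenty of points between 2.5 and 10 µM. The first shape can be fitted normally. For the second, I'll tie the ligand-depletion model to the ligand-free Tm and the earliest saturated point, with unfolding enthalpy, heat capacity change and binding enthalpy fixed. The remaining plateau goes on the plot but stays out of the fit.

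That procedure rests on just one compound series, so I'll also propose a titration at pH 5, where binding is weaker, with its own unfolding parameters. Using the pKa values of the sulfonamide and the zinc-bound water, I'll turn both estimates into intrinsic Kd values, and keep our number provisional unless they agree within about twofold.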